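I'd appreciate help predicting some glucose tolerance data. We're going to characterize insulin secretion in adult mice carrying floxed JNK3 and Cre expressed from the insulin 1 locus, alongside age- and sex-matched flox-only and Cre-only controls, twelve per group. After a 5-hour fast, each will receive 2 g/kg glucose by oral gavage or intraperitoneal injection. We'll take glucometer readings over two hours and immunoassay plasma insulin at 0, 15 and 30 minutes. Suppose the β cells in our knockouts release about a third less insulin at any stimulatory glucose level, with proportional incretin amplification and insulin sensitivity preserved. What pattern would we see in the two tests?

A 25 g mouse receives 50 mg of glucose against a free pool of roughly 8–10 mg, so either route substantially challenges secretion. Control peaks might be roughly 12–16 mM orally and 17–22 mM intraperitoneally. Insulin-independent uptake and renal spillover at the higher levels will soften the genotype difference, while extra hyperglycaemia will drive extra secretion. These effects require raised glucose, so they cannot erase the defect. Peaks should generally remain below a typical 33 mM meter ceiling.

Deletion from embryonic life could also alter β cell development. That matters when assigning the defect to an ongoing adult role for JNK3, but it does not change the curves predicted from the stated secretory deficit.

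Knockouts should show near-normal fasting values, followed by modestly higher glucose and slower recovery in both tests, with the two control groups resembling each other. Insulin should be up to about a third lower at 15 minutes, with the gap probably narrowing by 30 minutes. In every genotype, oral dosing should give more early insulin and a smaller glucose excursion than injection. The absolute insulin deficit should therefore be larger orally, while the proportional deficit is similar by both routes and the relative incretin effect is preserved.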